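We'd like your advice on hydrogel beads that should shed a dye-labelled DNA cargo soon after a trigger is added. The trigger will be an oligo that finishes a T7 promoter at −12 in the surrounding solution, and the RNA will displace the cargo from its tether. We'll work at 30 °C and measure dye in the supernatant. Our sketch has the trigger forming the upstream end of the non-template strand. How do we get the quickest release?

Redesign the trigger to complete the template strand, and make the non-template strand continuous. Your sketch leaves a non-template nick, which slows transcription and, in solution at 30 °C, roughly doubles the time for RNA-driven displacement.

Movement through the gel could change the size of that gap, so test both layouts on your beads with one polymerase batch, plus intact-promoter and trigger-free controls. Sample repeatedly to get onset and half-time, since fully emptied beads reveal nothing about speed. Go with the template nick unless those curves say otherwise.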